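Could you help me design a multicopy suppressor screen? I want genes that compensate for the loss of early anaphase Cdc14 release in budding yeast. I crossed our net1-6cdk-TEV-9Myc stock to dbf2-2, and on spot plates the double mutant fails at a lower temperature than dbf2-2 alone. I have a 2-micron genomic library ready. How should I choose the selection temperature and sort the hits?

Hold the library until you have remade the starting strain without TEV-9Myc. Your screen assumes that the phosphosite substitutions cause the extra sickness. However, that enhancement is reported for the tagged allele, and untagged net1-6cdk suppresses dbf2-2. You could end up collecting genes that rescue a peculiarity of the fusion protein. Adding tagged wild-type NET1 would not settle this, because the sickness may require tag and mutations together.

Copy the mutated region by PCR, omitting the tag, and swap it scarlessly into your wild type's NET1 locus. Sequence the full gene through its natural stop and verify that early Cdc14 release is still blocked. Repeat the cross, germinate at 23°C, and spot several doubles beside dbf2-2 siblings on both sides of their temperature limit. Support for the reversal is limited, so include tagged and untagged forms of both NET1 alleles.

If the clean double grows better, your proposed screen has no defect to rescue. If it grows worse, select where it fails and dbf2-2 survives, then retest recovered plasmids in dbf2-2 alone to identify general suppressors.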